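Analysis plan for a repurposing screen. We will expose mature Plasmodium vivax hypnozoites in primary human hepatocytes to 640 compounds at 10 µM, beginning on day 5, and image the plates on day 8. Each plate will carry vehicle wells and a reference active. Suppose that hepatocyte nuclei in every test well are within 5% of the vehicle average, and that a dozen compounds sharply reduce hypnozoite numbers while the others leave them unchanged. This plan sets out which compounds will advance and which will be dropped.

Compounds will be advanced or dropped on their hypnozoite counts in the usual way.

A single-dose result in this assay becomes unreliable when the dose harms the hepatocytes. Parasite counts that have fallen at lower concentrations often climb again at concentrations that reduce host nuclei, so an active compound can look inactive. Wells that have lost about 20% or more of their nuclei therefore need a dilution series before any verdict. Here every well is within 5% of vehicle, so none falls into that group. For compounds that are nontoxic at 10 µM, a negative usually holds up in a full day-8 dose response.

The analysis will proceed as follows.

1. We will check that each plate has adequate infection in its vehicle wells and the expected response to the reference active.
2. We will report each well's nuclei count as a percentage of the vehicle mean on the same plate, so that the condition of the host cells is recorded beside the parasite result.
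3. We will calculate percent inhibition as 100 × (1 − hypnozoites in the test well / mean hypnozoites in vehicle wells), and apply our standard hit threshold.
4. We will confirm the dozen hits in duplicate dilution series, recording both parasites and nuclei. Curves that reach a plateau with no rebound or nuclei loss will receive an ordinary sigmoid fit using all their points.
5. We will record the remaining compounds as inactive at 10 µM in the day-8 assay. That wording matters because the assay itself can miss drugs such as primaquine and tafenoquine.

Titrating the several hundred negatives would use a great deal of scarce parasite material with little prospect of changing their classification. We will drop them from this campaign and spend the follow-up plates on confirming the hits.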